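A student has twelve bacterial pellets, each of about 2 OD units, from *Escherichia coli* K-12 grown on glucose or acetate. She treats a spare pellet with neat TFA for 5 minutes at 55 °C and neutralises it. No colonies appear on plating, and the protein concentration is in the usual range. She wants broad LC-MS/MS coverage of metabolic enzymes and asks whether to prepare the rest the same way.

A peptide is identified only if its protein becomes available for digestion. Killing and bulk yield do not measure how many different proteins do so. It follows that both can look normal while depth suffers, as can happen with TFA in *Staphylococcus aureus*, where bead-beating is preferable.

The deciding factor is thus whether the extraction gives good identifications in the species concerned. These cells are *E. coli*, for which TFA rivals mechanical disruption. She should proceed with 50 µL of TFA per pellet, heat as before, add 450 µL of 2 M Tris base and digest as usual.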